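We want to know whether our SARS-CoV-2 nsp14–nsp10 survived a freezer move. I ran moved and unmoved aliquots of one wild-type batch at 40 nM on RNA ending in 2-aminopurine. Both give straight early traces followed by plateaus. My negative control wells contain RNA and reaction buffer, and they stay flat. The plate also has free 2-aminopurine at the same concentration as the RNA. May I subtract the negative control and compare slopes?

Yes, you may. Subtracting a control becomes risky when that control is an active-site mutant assumed to be dead. Labs get mixed results on whether nsp14 D90A/E92A works slowly with nsp10, so you would have to check that protein yourself if you ever used it. Your control wells contain no enzyme, which makes them the proper zero.

Convert each reading F to fractional conversion with (F − F_RNA)/(F_free − F_RNA), where F_RNA is your negative control and F_free is your equimolar free reporter. Multiply by the starting RNA concentration to obtain the concentration of product.

Fit a line to the straight early portion of each trace, and divide its slope by the 40 nM enzyme concentration, keeping the units consistent. Your terminal reporter is released in one excision, so there is no two-step lag to allow for.

Divide the moved aliquot's rate by the unmoved aliquot's rate, and report that ratio with its uncertainty from replicates. Leave the plateaus out of the comparison, since even a partly damaged aliquot can eventually finish the substrate.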